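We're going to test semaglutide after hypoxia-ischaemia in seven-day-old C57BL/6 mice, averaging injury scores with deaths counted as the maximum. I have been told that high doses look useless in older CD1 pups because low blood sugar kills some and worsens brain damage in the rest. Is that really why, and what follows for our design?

That explanation is only possible. Semaglutide does cause hypoglycaemia in injured ten-day-old CD1 pups, and 0.5 µg/g fails to protect, but dehydration or other toxicity could be responsible for the failure.

Consider how your average arises. If a fraction d dies, the maximum score is M, and survivors average S, then

mean = dM + (1 − d)S.

A rise in d can cancel a fall in S, whatever causes the deaths. You must therefore report both for each group. Since glucose might not correct every harm, a remedy should also reduce exposure.

Your age and strain need their own check. Measure blood glucose in injured pups 30 minutes, 2 hours and 24 hours after drug or vehicle. Equally low values direct you to the procedure and feeding. Normal values with no benefit direct you to other toxicity, exposure, timing and power.

If values are lower with drug, reduce the dose and add glucose together. First try what works in the CD1 pups, one immediate intraperitoneal 0.25 µg/g dose with 2 mg/g oral glucose. Confirm correction, then compare scores against injured pups given vehicle plus glucose.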